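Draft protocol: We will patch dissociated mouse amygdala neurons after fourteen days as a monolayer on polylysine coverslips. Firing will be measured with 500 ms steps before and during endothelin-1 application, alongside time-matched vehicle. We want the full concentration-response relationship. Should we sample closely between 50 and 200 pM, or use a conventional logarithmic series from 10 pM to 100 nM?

Comments: The wider series reaches high doses, and those can counterfeit inhibition by disturbing the surroundings on which a recording depends. In amygdala slices, nanomolar endothelin-1 constricts vessels, and recordings deteriorate and lose their spikes, probably as the tissue moves. Slice work is therefore held near 200 pM.

That artifact requires contractile vessels, and a dissociated monolayer has none. The slice limit does not apply, and stopping at 200 pM could miss much of your curve. Use the conventional series.

1. Prepare half-log dilutions from 10 pM to 100 nM.
2. Record baseline and treated firing, with vehicle as planned.
3. Fit the curve across the whole range.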